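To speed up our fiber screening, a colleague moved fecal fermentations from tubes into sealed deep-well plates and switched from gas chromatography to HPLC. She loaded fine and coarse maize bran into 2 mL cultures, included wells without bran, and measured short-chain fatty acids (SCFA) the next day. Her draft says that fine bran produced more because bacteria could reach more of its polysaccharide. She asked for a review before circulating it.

The ranking may be sound, but the plate cannot establish its cause. Her blank wells lack both food and solids, so they cannot separate the two. Solids with no food value can lift SCFA a little, especially when fine. Neither abundant sugar nor acidification can be trusted to remove this, as it can persist through 24 hours in 5% glucose. Changing the vessel and detector leaves the question open.

I would ask for another run. The bran wells should hold 20 mg in 2 mL of minimal medium with 0.05% glucose, with matching blanks. Beside them, she should place washed glass beads of the same two sizes, at several masses spanning 0 to 500 mg per well.

Above all, the bead wells and their bead-free partners need the same fermentable carbon. Beads in nearly empty medium would give a falsely reassuring negative. She should use 5% glucose, plus a second concentration chosen to approximate the bran's acid yield. Every condition gets a 1% inoculum from overnight cultures of the same five or more donors, followed by 24 anaerobic hours at 37°C.

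Donor variation can bury a modest effect, so the analysis should be SCFA ~ bead size + bead mass + (1 | donor). Heavier loads and smaller diameters should give more. Leached alkali could do likewise, which calls for pH readings in sterile and inoculated wells and a second inert material.

She can then compare the fine-minus-coarse contrasts for glass and bran at similar surface area, using sphere area = 6 × mass / (density × diameter). Her heaviest bead load cannot stand in for 20 mg of bran, and differences in carbon, shape and chemistry make any subtraction rough.

The yield, area and leaching precautions have not been validated, and findings elsewhere are mixed. Her own plates should settle how much the draft's explanation needs softening.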